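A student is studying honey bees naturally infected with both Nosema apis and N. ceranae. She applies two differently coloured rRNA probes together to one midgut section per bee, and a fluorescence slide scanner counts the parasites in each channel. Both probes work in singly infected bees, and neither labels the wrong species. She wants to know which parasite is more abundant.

Why is comparing the channels insufficient? Either probe may overlook parasites in co-infected tissue despite passing its controls, and the scanner counts only what is labelled.

What should she add? Every bee needs an adjacent section stained with a genus-wide probe, because losses differ between specimens. She should compare that density with the two channels combined.

Suppose equal areas give 80 and 40 for the species and 200 for the genus. What should she report? She should report 40%, 20% and 40% unassigned. Either species could be the more abundant.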